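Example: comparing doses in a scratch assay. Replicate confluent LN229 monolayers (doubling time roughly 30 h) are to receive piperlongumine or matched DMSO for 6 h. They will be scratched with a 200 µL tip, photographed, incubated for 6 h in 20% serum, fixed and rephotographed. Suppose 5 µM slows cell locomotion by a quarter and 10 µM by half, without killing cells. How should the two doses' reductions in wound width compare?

The cells spend the closure period in 20% serum, which supports division as well as movement, so a drug that stopped proliferation could in principle look like one that slowed migration. How much that matters depends on the time allowed. With a doubling time of roughly 30 h, six hours is a fifth of a doubling, enough to raise cell number by about 15% in a freely growing culture and probably less in a confluent one. Most of those divisions happen well behind the wound edge, and each initially just splits one cell into two smaller ones. Over so short a period, the edge advances mainly because existing cells spread and crawl. Even complete growth arrest from the start of pretreatment would therefore have little effect beside a 25% or 50% loss of speed.

The reduction in wound width should follow locomotion. Cells given 5 µM should close about three quarters of the distance covered by the DMSO controls, and cells given 10 µM about half. For illustration, if the control wound narrows by 120 µm, the treated wounds should narrow by roughly 90 µm and 60 µm, respectively. A 200 µL tip leaves a gap several hundred micrometres wide, so all the wounds should still be open and measurable at fixation.

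The reduction in width at 10 µM should thus be about two thirds of that at 5 µM, reflecting dose-dependent inhibition of migration.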